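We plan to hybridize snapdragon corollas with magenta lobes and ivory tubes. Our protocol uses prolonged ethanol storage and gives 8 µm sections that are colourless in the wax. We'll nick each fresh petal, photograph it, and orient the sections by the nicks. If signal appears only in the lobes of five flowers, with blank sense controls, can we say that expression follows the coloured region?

Whenever an earlier record replaces direct observation, I ask whether processing really removes the original, since traces often endure. Antibodies to a sugar-bearing lipid can reveal bands even on protein blots, probably through similar protein-bound sugars that withstand blotting.

Snapdragon colour can itself last until dewaxing, which makes photographs of sections in wax the best reference. That requires visible pigment at the wax stage, though, and your protocol leaves none.

Fresh photographs with landmarks are therefore the right method. Match the nicks as planned, and if you get that result, report that expression corresponds to the pigmented lobes at a regional scale.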